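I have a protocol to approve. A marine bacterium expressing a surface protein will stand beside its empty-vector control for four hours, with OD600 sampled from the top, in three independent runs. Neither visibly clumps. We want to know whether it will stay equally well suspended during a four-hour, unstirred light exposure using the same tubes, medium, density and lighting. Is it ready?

This looks like judging an activity by a later event that may never follow. Young brain organoids can make the hormone T3 without any appearing in their medium, possibly because they keep or destroy it. Settling can similarly hide a protein that holds cells together only after they are packed.

Ours might well do that. But it would mislead us only if we claimed there was no cohesion, and we simply need to know whether the cells sink under these very conditions. The protocol observes that directly, and no behaviour of a pellet could overturn it. I'll approve it as written and compare the two settling curves.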